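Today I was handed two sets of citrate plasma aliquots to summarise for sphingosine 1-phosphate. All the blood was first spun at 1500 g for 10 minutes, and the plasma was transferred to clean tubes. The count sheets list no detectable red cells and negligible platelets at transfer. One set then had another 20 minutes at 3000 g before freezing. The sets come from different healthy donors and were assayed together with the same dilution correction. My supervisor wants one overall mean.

The usual first move would be to pool the values and average them, and I only need to decide whether the extra spin prevents that.

Twenty minutes at 2000 g or more can leave citrate plasma with slightly more S1P than a moderate spin that has demonstrably cleared platelets. That concern arises when whole blood is spun, and the suspected source is compressed erythrocytes. Even there, laboratories report mixed results and differing platelet removal, so I would check it with counts and split samples.

Here, all the whole blood received the same treatment. The harder spin came after transfer, when there were no red cells to compress. Platelets were already negligible, so there was no appreciable platelet contribution left to remove either. I have no reason to apply a conversion factor.

I will pool the sets, plot the values for ordinary outliers, and divide their sum by the number of donors. I will report that mean with a 95% interval of mean ± t × SD/√n and describe both preparations in the methods.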